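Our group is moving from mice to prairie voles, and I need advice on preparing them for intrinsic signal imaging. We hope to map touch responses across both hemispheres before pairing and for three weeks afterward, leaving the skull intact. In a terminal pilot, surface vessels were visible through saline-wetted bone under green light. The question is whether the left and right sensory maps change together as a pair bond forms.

Seal the untreated skull under a coverslip with the ultraviolet-cured adhesive NOA61. Because it stays fluid until you illuminate it, you can perfect the window before committing. Ordinary cyanoacrylate or dental methacrylate sets regardless, often leaving permanent gaps in a map that also spoil comparison with the other hemisphere. Urea with detergent is tempting, but its transparency seldom lasts for weeks, and EDTA brings no demonstrable improvement in visible vasculature.

Once the head plate glue has dried for ten minutes, dab NOA61 onto the middle of the clean, dry bone. Lay the glass on it and feed more in from the perimeter. Now take as long as necessary to chase out every bubble under magnification. Protect the eyes, apply UV only until the layer is solid, and keep it covered between recordings.

This advice rests on modest mouse evidence that other groups do not consistently match, and vole bone may behave differently. Follow a few voles for the full period first. Take weekly 530 nm pictures, mask the rim and defects, and track percentage vessel pixels after Otsu thresholding.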